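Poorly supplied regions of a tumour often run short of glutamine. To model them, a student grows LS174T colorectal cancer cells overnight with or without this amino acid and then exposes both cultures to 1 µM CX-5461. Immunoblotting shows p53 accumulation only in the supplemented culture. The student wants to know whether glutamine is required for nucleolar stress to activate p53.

Establish an effective dose in the deprived medium before inferring a signalling defect. Without glutamine, 1 µM may not deplete pre-rRNA at all, so p53 stays low despite ongoing uL5/uL18 production.

Treat both cultures for eight hours with vehicle and doses spanning 1 to 10 µM. Assay p53 and the pre-rRNA 5′ external transcribed spacer against medium-matched vehicles, and adopt the lowest dose that changes both. Roughly 10 µM can suffice, though this needs confirming in each line. Two unchanged readouts suggest underdosing, whereas depletion without p53 induction points downstream.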